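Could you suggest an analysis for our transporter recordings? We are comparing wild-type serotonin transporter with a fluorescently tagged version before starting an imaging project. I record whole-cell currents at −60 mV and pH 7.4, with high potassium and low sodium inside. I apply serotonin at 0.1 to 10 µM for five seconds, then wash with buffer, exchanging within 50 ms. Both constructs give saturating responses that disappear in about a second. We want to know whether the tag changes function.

Ordinary saturation and washout fits will serve you well. They become unreliable with lipophilic amines, which cross the membrane uncharged, inhibit from within and later leak out to rebind. That is when a pH 5.5 bath and a direct switch into saturating blocker are needed. Your only substrate is serotonin, which is too polar to load cells appreciably by diffusion during such brief, dilute applications. Keep your present solutions.

First, measure the steady current at each concentration and fit I = Imax·C/(Km + C) for each cell. Divide Imax by capacitance, bearing in mind that current density also depends on surface expression.

Next, fit a single exponential to washout from a nearly saturating concentration. Expect roughly 3 s⁻¹ for wild type. With your pipette solution, this reflects the potassium-dependent return step, so label it a decay rate.

Finally, compare Km and decay rate between constructs, treating cells as replicates and giving confidence intervals for the differences. Close agreement would support normal cycling of the tagged transporter under these conditions.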